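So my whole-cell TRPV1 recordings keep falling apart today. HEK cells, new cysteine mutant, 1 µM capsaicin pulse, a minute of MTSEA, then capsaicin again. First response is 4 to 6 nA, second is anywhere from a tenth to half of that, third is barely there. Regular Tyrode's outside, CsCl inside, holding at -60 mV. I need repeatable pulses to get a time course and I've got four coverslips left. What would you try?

Take the calcium out of the bath. This looks like calcium-dependent TRPV1 desensitization, which is expected with nanoamp currents in Tyrode's. Make it without CaCl2, keep 1 mM MgCl2, add 1 mM EGTA and recheck the pH. Seal in normal Tyrode's, then switch a minute or two before the first capsaicin pulse. Add 10 mM BAPTA to the pipette if it's handy, or otherwise 5 to 10 mM EGTA.

Shrink the currents too, since 5 nA through 5 MΩ costs 25 mV. Pick dimmer cells if you have a marker, hold at -30 mV and compensate series resistance by 70 to 80%. Keep capsaicin pulses just long enough to plateau, around 5 to 10 seconds, and wash back to baseline at fixed intervals.

Use the first coverslip for four or five pulses with buffer in place of MTSEA. If they hold within about 10%, add MTSEA to that same cell. A drop that appears only then may be the modification you're after, and a full minute could be consuming most of the time course. On the next two coverslips, get three matching responses and then alternate test pulses with 5 to 10 second MTSEA exposures, plotting current against cumulative exposure. Dilute MTSEA from an ice-cold aqueous stock just before use.

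If responses still fade without calcium or MTSEA, check access resistance, then suspect washout of ATP and PIP2. Adding 2 to 4 mM MgATP to the pipette often helps. Failing that, apply MTSEA during one sustained capsaicin response in calcium-free solution and compare the decay with buffer alone. That gives you a time course from one application, although it measures modification of activated channels.

Save the last coverslip to repeat whichever worked and try reversal with 10 mM DTT. Next session, run the parent construct, because MTSEA crosses membranes and can reach native cysteines.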